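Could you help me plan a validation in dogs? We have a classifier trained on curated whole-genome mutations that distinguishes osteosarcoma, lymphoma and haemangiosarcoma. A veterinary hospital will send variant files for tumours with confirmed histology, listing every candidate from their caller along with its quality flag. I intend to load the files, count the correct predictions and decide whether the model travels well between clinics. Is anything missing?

Make your predictions from calls that pass every filter. A model trained on curated mutations can lose substantial accuracy on raw candidates, and you could wrongly blame the change of clinic.

If the raw files score badly, look for one dominant artefact before deciding that they are noisy throughout. With one attention network and one whole-genome pipeline, dropping just the false thymine-to-guanine calls in guanine repeats closes about four-fifths of the gap. That figure is not established for dogs, so test your own files:

1. Find the substitution and context most inflated relative to your training set.
2. Freeze the model and score the same dogs on raw calls, on fully filtered calls, and on raw calls lacking only the failed calls of that class.
3. If the single removal recovers most of the difference, have the hospital always exclude those calls. Otherwise try other classes, then rely on broad filtering.

Whichever way that goes, judge how well the model travels by its fully filtered accuracy.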